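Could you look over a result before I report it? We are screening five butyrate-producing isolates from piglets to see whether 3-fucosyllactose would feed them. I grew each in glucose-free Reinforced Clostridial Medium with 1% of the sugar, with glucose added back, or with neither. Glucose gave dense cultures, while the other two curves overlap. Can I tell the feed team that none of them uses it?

Not yet. A basal medium can hide oligosaccharide use even when glucose works. This happens with 2′-fucosyllactose in one clostridial species, so your sugar deserves checking.

Run your medium beside yeast-Casitone medium for 48 hours, each with no-sugar, glucose and uninoculated controls. Examine every supernatant by thin-layer chromatography. Sugar loss with extra growth or acids in either medium means use.

Before trying additional media, inspect any GH95 fucosidase gene. It implicates the medium mainly if the enzyme is predicted to be secreted or a fucosyllactose transporter accompanies it. Meanwhile, report "undetermined".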